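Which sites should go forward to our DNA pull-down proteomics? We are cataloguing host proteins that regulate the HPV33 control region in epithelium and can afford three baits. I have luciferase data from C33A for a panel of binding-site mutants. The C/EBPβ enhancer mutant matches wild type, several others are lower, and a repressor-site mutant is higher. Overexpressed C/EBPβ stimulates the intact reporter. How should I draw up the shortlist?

Ranking by lost activity is customary, but here it could discard an important site. Activating C/EBPβ sites can seem irrelevant in C33A while contributing about fourfold in HeLa, possibly because C33A is deficient in the SWI/SNF subunits BRM and BRG1. Neither working repression nor stimulation by excess factor proves activation through that site.

Not every lab sees this pattern, so test it before buying baits. Repeat the panel in HeLa, and ideally primary keratinocytes, including a known activating-site mutant. Rank sites and prepare extracts using cells in which that control drops.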